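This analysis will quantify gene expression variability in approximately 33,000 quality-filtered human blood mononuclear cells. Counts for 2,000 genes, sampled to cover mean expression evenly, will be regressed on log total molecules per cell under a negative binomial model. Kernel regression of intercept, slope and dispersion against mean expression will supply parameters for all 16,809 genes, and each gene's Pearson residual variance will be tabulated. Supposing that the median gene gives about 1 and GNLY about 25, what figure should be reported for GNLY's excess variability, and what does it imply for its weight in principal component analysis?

A Pearson residual is the observed count minus its fitted mean, divided by the model's standard deviation. Because the parameters are smoothed across genes, its variance measures variability relative to a typical gene of similar abundance, allowing for sequencing depth. If GNLY had no special structure, it would give about 1. Strong expression confined to natural killer and cytotoxic T cells readily explains a much larger value.

Learning the curves from 2,000 genes could distort that reference. However, only three smooth curves are being estimated, and even sampling supports them across the expression range. Erasing GNLY's signal would require its expected variance to be underestimated about 25-fold, whereas subsampling should plausibly move it by only a few percent. Close ranks might swap, but GNLY would remain exceptional. Smoothing also prevents its own heterogeneity from being absorbed into an individually fitted dispersion.

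A few extreme cells can also inflate a residual variance. Here GNLY is expected in thousands of cells, so isolated outliers are an unlikely explanation. Clipping residuals before principal component analysis could trim its contribution, so the quoted variance should come from the matrix actually used, but ordinary clipping would leave it far above background.

GNLY should be reported as having a residual variance of about 25, meaning 25 times the model expectation and the median gene, or an excess of 24 above the baseline of 1. That baseline already includes typical overdispersion as well as counting noise. Its residual standard deviation is five times as large, and in principal component analysis of centred residuals, without rescaling each gene to unit variance, it contributes as much total variance as about 25 median genes. It should load strongly on a leading component separating cytotoxic lymphocytes, with the exact loading depending on its covariance with genes such as NKG7 and GZMB.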